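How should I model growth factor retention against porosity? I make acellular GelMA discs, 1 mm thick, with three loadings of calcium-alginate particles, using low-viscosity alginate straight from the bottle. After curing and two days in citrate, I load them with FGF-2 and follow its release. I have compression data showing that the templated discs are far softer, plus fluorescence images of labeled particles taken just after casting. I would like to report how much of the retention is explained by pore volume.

Best answer: Before fitting anything, establish that those pores are empty. Bottled low-viscosity alginate can be about 170 kDa, and chains that long can stay in cured GelMA after two days of citrate, probably because they cannot readily cross the mesh. Alginate is negatively charged and can bind a basic protein such as FGF-2. More particles could therefore mean more residue, which your model would credit to pore volume. Compression cannot settle this, since incompletely cleared gels also soften.

I would rebuild the series with alginate cut to roughly 16 kDa. Keep a 20 mg/mL aqueous solution covered and stirring at 80 °C for three days, dialyze with a 3.5 kDa membrane, and lyophilize. Make your particles from that. Give the cured discs 48 hours in 55 mM citrate in PBS at 37 °C, then rinse well.

Reports on clearance are mixed, so verify it at every loading. Image fluorescein-labeled discs at mid-depth before and after the wash, including some with your current alginate. Fit retention once the centers go dark, bearing in mind that imaging can miss traces.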